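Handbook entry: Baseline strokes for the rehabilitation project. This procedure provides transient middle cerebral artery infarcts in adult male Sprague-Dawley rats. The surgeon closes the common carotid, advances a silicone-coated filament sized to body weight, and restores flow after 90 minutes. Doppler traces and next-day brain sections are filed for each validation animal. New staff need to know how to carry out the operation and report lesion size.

A posterior cerebral artery that lacks a basilar connection depends on the carotid for its blood. This is so in about half of C57BL/6 mice, where carotid closure can add hippocampal and thalamic infarcts and roughly double the lesion. Those mice call for an open carotid, a temporary pterygopalatine tie, and a short coating. Our animals are Sprague-Dawley rats, which normally have a functional connection, so the standard operation stands.

1. Close the common carotid under approved anesthesia and analgesia. This deepens the intended ischemia while the basilar continues to feed the posterior territory.
2. Advance the rat-sized filament until Doppler flow drops sharply, because this indicates correct placement.
3. Restore flow at 90 minutes, since duration affects lesion size.
4. Report 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, so that swelling does not inflate the estimate.
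5. Include posterior sections in the normal review. Reports on carotid closure and posterior injury are mixed even in mice, and your own sections will confirm where the lesions lie.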